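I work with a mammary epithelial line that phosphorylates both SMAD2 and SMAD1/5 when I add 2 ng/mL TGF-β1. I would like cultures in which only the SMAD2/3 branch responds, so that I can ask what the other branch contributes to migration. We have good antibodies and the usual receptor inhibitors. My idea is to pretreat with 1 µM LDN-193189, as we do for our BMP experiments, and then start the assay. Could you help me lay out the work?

Plan on adding a little SB-431542 to your LDN-193189. A dose of LDN-193189 that abolishes a BMP response only partly reduces SMAD1/5 phosphorylation after TGF-β, so unchanged migration would tell you little.

In this pathway TGFBR1 activates ACVR1, which phosphorylates SMAD1/5. Inhibited ACVR1 may still hold SMAD1/5 within reach of TGFBR1, although that is unproven. The leftover signal is more sensitive to TGFBR1 inhibition than phospho-SMAD2 is, which gives you a dosing window.

1. Run a time course to locate the phospho-SMAD1/5 peak, usually near one hour. The signal often fades, and a late harvest can look like successful inhibition.
2. Prepare 1 µM LDN-193189 with SB-431542 at 0.125 and 0.25 µM. The customary 10 µM SB-431542 would shut down both branches.
3. Set up unstimulated wells and TGF-β wells containing vehicle, each drug separately, each mixture, or 10 µM SB-431542. Add BMP4 wells with and without LDN-193189 to verify your stock.
4. Harvest at the peak, blot for phospho-SMAD1/5 and phospho-SMAD2, and normalize for loading. For each, calculate the remaining response as (inhibited − unstimulated) / (TGF-β alone − unstimulated). The evidence on how much LDN-193189 leaves behind is qualitative, so you need your own figure.
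5. Adopt the lowest SB-431542 dose at which the mixture brings phospho-SMAD1/5 to baseline with phospho-SMAD2 nearly intact. Extend the titration if necessary, since these doses come from only a few mammary lines.
6. Check that ID1 and ID3 induction drops sharply while JUNB induction persists. If JUNB suffers, use less SB-431542.
7. Run the migration assay with the chosen mixture and the single drugs. Where possible, confirm by deleting SMAD1 and SMAD5, because partial knockdown can miss a real effect.

Should LDN-193189 alone stop migration, partial inhibition may simply be enough for that behavior. You would still need the blot to say whether phosphorylation was gone.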